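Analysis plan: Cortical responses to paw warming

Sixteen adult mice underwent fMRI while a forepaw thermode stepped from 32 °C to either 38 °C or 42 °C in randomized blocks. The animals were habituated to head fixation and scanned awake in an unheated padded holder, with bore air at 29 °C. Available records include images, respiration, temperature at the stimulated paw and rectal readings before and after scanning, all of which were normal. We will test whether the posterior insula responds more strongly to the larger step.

Background heat becomes a concern when an anesthetized mouse is kept at normal core temperature by a heated floor. Its entire heat deficit then passes through a small area of skin, which can become noxiously hot without any sign in the rectal record. These mice were awake and maintained their own temperature in a holder that supplied no heat. We will therefore treat the periods between stimuli as an ordinary baseline and use a standard block analysis.

1. We will realign the images and flag volumes with excessive movement, using limits fixed before any responses are viewed. This deserves the most care, because awake mice may move more during the warmer stimulus and so mimic a difference in activation.
2. We will register each animal to a common atlas and define the posterior insula opposite the stimulated paw anatomically. Choosing the region independently of the activation maps avoids inflating the effect.
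3. We will take stimulus timing from the paw temperature trace and report the temperatures reached, since skin can lag behind the thermode and fall short of its setting.
4. We will fit a general linear model for each mouse, with one regressor per stimulus level convolved with a mouse hemodynamic response. The model will also account for motion, flagged volumes, respiration, slow drift and temporal autocorrelation.
5. We will subtract the regional response at 38 °C from that at 42 °C, giving one difference in percent signal change per animal. A two-sided, one-sample t test at the 0.05 level will assess these differences, and we will report their mean and 95% confidence interval.
6. We will repeat the test with stricter motion limits to see whether movement explains the result. Whole-brain maps will be exploratory and corrected for multiple comparisons.
7. We will describe the holder, air temperature, rectal readings and all exclusions in the methods.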